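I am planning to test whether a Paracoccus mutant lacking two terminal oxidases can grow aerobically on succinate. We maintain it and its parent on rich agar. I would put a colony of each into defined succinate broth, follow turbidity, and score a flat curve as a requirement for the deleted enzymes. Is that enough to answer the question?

A turbidity curve rises only when the transferred cells survive, begin dividing and multiply enough to be seen. A failure to start therefore looks just like an inability to use the medium. Bordetella bronchiseptica with only the Cta1 oxidase illustrates the difference: it can fail in defined broth when picked from blood agar, yet grows after passage on the solid form of that broth. Your mutant might also depend on its source plate.

Follow up any flat curve this way. Solidify your succinate medium with agar, and streak mutant and parent on both that and rich agar. Wash cells from each plate and inoculate triplicate broths at a low and a high density, matched across sources. Confirm the match with viable counts, since equal turbidity does not ensure equal numbers of live cells. Read the cultures for 72 hours.

If washing or a heavier inoculum restores growth, change the inoculum. If only cells from succinate agar grow, adopt that passage. Score a growth defect on succinate only if the parent grows and neither route rescues the mutant.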